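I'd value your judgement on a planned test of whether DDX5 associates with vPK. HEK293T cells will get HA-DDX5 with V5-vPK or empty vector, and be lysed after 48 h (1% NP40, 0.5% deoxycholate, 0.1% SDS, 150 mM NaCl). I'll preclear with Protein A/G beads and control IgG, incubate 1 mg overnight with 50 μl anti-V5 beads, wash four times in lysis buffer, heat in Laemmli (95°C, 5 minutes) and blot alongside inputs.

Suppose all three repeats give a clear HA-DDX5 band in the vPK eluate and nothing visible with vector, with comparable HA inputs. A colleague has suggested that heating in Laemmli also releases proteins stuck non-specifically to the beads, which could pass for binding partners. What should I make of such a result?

Let's start with what makes the band. The anti-HA antibody reports HA-DDX5 that stayed with the beads through four washes and came off on heating. Your colleague is right that Laemmli releases proteins regardless of how they were held. So we ask what we would see if DDX5 simply stuck to the resin or antibody. The vector sample has the same beads, comparable HA-DDX5 and the same elution, so it would give a similar band. It is blank three times. Bead background would have to account for most of a clear signal, and we have measured it as below detection.

Could something else look like DDX5? Heating also releases antibody chains, but the heavy chain runs near 50 kDa, against roughly 70 kDa for DDX5, and any antibody-derived band would appear in both lanes. We can set that aside too.

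Now we ask what connects DDX5 to the bait. It could touch vPK itself or be held through another protein or RNA, which is plausible for an RNA helicase. Our mixed detergent washes discourage weak, incidental binding, although they don't necessarily break such bridges. That would matter for a claim of direct contact, but our question is whether the two associate, and a bridged complex still counts.

We should therefore read this result as good evidence that HA-DDX5 specifically co-immunoprecipitates with V5-vPK from these overexpressing cells. The empty-vector control already answers your colleague's objection, and there is no need to change the elution. We would show both eluates on the same exposure, with the inputs and a V5 blot confirming capture, and describe it as an association. RNase treatment or purified proteins would be the next step only if we wanted to learn how that association is held together.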